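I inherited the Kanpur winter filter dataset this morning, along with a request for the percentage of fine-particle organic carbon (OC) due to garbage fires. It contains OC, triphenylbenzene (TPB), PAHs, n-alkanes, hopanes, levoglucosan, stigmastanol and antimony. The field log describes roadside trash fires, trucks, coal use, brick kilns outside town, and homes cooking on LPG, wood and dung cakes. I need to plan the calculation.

These concentrations arise as plumes mix on a filter, each adding compounds in its own proportions. Chemical mass balance expresses that as C_i = Σ_j F_ij S_j, with F the marker-to-OC ratio and S each source's OC. All markers are fitted together, weighted by uncertainty, so TPB cannot dictate the garbage result.

1. Above all, I'll keep LPG in the base run, borrowing a natural gas profile if needed. It may be only a couple of percent of OC, but without it garbage can absorb its PAHs and come out around half again as large. I'll screen other minor sources by F_ij S_j/C_i, discarding them only if they explain little of every marker.

2. I'll fit TPB with PAHs and both odd and even alkanes. The modified pseudo-inverse normalized matrix will show what drives garbage. I'm watching benzo[ghi]perylene, C30 and C32.

3. I'll test collinearity, especially between kilns and biomass. If kilns must go, I'll state that their OC may be unapportioned or credited elsewhere.

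4. I'll delete gas alone and compare every source. Local fuels and marker residuals will guide my choice alongside R² and χ², which may scarcely respond. Too much predicted TPB would suggest garbage is absorbing something. A drop in unapportioned OC would not show improvement.

5. I'll exchange garbage and biomass profiles one at a time. A smoldering garbage profile might nearly double that source, and biomass can move severalfold either way. Stigmastanol will help me judge whether dung belongs in the mix.

6. I'll plot log TPB against log antimony as a qualitative check, expecting only moderate agreement, then report the base percentage with its sensitivity range.

These rough magnitudes rest on sparse evidence, unverified against known contributions. My range has to come from my own reruns.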